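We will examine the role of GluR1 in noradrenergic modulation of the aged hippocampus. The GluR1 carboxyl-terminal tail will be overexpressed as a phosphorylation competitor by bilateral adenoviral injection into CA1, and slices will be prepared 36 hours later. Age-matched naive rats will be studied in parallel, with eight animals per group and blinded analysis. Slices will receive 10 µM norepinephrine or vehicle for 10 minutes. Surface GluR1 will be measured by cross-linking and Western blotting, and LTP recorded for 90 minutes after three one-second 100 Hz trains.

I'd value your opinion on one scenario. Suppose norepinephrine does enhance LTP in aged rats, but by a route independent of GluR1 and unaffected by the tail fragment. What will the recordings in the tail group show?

The way this could mislead you is if the injected slices lost their norepinephrine response for a reason unrelated to the fragment. Naive rats have had neither surgery nor adenovirus, so they could look perfect while you wrongly credited that loss to GluR1. Inflammation is plausible at 36 hours, particularly in aged hippocampus, and it can reduce LTP.

To change the answer, though, it would have to eliminate adrenergic responsiveness or leave the slices almost incapable of potentiation. Severe damage is usually concentrated near the needle track and tends to show up as poor field responses. You are bath-applying norepinephrine, which bypasses any damaged noradrenergic fibres, and three 100 Hz trains are a robust stimulus. At an ordinary vector dose, somewhat smaller LTP is more likely than complete loss of its modulation.

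The tail could also reduce ordinary LTP by interfering with GluR1 delivery. That would affect your vehicle slices too, and only some of the neurons contributing to a field recording will be transduced. By your premise, it would leave the norepinephrine route available.

I would therefore expect norepinephrine still to enhance LTP in the tail group, with treated slices staying above their vehicle counterparts over the 90 minutes. The increment should be broadly similar to that in naive rats, although both curves may sit lower, so compare the norepinephrine-minus-vehicle difference between groups. If the enhancement did disappear, you would need a control-vector group before attributing that to the fragment.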